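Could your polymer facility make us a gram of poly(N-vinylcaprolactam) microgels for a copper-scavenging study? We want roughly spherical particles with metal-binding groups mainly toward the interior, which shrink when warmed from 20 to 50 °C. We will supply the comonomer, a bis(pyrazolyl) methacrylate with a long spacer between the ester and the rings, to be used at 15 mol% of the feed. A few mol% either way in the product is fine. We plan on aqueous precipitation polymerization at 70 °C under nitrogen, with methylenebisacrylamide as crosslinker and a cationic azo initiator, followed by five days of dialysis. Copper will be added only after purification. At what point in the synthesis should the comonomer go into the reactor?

You want the ligand toward the interior, so the timing depends on which monomer is consumed first. Methacrylates generally enter growing chains much faster than N-vinylcaprolactam does. At 70 °C those early chains collapse into nuclei, and later polymer deposits around them. With everything present initially, I would expect a ligand-rich core beneath a mostly vinylcaprolactam shell. The bisacrylamide also reacts early, helping to fix that arrangement.

The long spacer makes me pause, because your comonomer may be poorly soluble in water, and 15 mol% is a substantial loading. Droplets or aggregates could produce lumpy particles or coagulum. However, dissolved vinylcaprolactam should help disperse it, and hydrophobic material present during nucleation tends to become buried. Adding it later would deliver it to existing particles, favouring surface patches or lobes, which works against both your shape and placement goals.

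Could that much ligand spoil the thermal response? It may lower and broaden the transition, and the core may swell little, but the shell should still collapse between 20 and 50 °C. Copper cannot disturb the radical chemistry because it arrives after purification. The pyrazoles are weak bases and should remain largely uncharged near neutrality, while the initiator supplies stabilizing surface charge.

Composition could drift upward if vinylcaprolactam conversion is incomplete and dialysis removes its soluble chains. Your tolerance leaves some room for that, so it does not justify a staged feed.

I would put all the comonomer in at the start, with the vinylcaprolactam and crosslinker, stir until evenly dispersed at 70 °C under nitrogen, and then add the initiator. After dialysis, check the ligand content spectroscopically and the shape by electron microscopy before committing the gram to copper work. I am confident this is the right timing for interior binding groups, and fairly confident that the first batch will be acceptably spherical and within your composition range.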